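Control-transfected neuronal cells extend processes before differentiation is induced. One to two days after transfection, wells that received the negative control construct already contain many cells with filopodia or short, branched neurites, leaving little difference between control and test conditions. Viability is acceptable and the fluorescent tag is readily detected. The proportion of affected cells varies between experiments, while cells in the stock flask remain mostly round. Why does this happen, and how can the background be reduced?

The likeliest cause is serum withdrawal during transfection. In lines such as Neuro-2a and N1E-115, serum keeps cells round through RhoA, and a few hours without it can start outgrowth. Add complexes to cells in complete medium, or restore serum after three to four hours.

Next most likely is the difference between wells and flask, since sparse plating and adhesive coatings, especially laminin, encourage processes. Seed counted, low-passage cells to reach 60 to 70% confluence, use one serum lot, and try less coating. Reagent stress or the control construct itself could also contribute, in which case halve the DNA and reagent or switch to tag alone.

To separate these, run one plate with untouched cells, medium changes only, reagent only, tag-only vector and your current control. Score at 24 and 48 hours. The first condition in that series to show outgrowth identifies the responsible step, with processes in untouched wells pointing to density or substrate. If your control is a catalytically dead DH domain from a Rho exchange factor, it may activate Cdc42 by freeing endogenous exchange factors from inhibition by myosin II. This may not happen in every line, so check Cdc42-GTP against tag alone.

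If background persists, start differentiation 16 to 24 hours after transfection, or replate the transfected cells just beforehand so that they all begin round. Score blind among cells of similar fluorescence, counting only neurites longer than two cell body diameters so that filopodia do not inflate the result. Include a time-zero well in every experiment.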